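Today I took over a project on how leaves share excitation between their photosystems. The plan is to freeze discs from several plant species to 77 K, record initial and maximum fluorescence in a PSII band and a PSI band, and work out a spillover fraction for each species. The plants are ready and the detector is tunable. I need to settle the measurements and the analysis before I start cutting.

My evidence for spillover will be variable fluorescence in the PSI band, so any PSII light arriving there directly will inflate the answer. I can't dodge it by sitting on the PSI peak or going as far red as possible. PSII has a broad tail that is still present when PSI has largely faded. With Fv/Fm near 0.8 for PSII and 0.2 for PSI, the mixed ratio should dip where PSI is purest, around 750 nm.

First, I'll give all leaves thirty minutes of weak far-red light. The resulting State 1 makes the tail easier to see. It also gives more spillover than State 2, so I'll state the pretreatment in my report.

Second comes the measurement everything rests on. For every species, I need R = Fv/Fm at 690, 730, 740, 750, 760, 770 and 780 nm on fresh, matched, replicated discs, and an emission spectrum at Fm.

Third, I'll assign PSI to the wavelength with the smallest R, falling back on 750 nm only if scanning proves impossible.

Fourth, I'll estimate the leftover PSII fraction by substituting γ(λ) = (a + bλ)/Fm(λ) into R(λ) = γ(λ)R690 + [1 − γ(λ)]RI. Least squares on the six far-red wavelengths gives a, b and RI, the ratio for PSI alone. A second fit with a gently bending, falling tail will show the model dependence, probably a few hundredths in γ. An isolated-PSII template would impose a shoulder that describes leaves badly.

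Fifth, I'll confirm that the curve captures the dip, that RI is under every observed R, and that 0 ≤ γ ≤ R/R690.

Sixth, I'll compute S = (R/R690 − γ)/(1 − γ) and tabulate it for γ between 0 and 0.20 as well. PSI's intrinsic emission, Fm(1 − R/R690), is the same whatever γ is.

I am assuming that only PSII emits at 690 nm, that neither photosystem's Fv/Fm varies with wavelength, and that intrinsic PSI emission holds steady during induction. Support beyond a few flowering plants in State 1 is lacking, so algae, antenna mutants and new pretreatments get their own scans. I won't carry these values over to room temperature.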